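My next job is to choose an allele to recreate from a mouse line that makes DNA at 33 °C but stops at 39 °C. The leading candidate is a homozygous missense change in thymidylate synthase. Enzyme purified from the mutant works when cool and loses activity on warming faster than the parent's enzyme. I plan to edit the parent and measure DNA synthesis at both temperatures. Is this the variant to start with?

I would hesitate if my only argument for a substitution were that the cells dislike heat. Cells can become temperature-sensitive by losing a gene entirely, as FM3A cells do without DIAPH3, so with sequence data alone I'd be weighing truncations too.

But I have the enzyme's behavior to go on. The mutant makes this protein, it is active in the cool, and warming inactivates it faster than the parental version. A null allele couldn't supply that protein. The enzyme also provides a precursor for DNA, which fits the process that fails. The ordinary reading of a heat-labile missense product is the right one to act on.

I'll check that wild-type cDNA restores DNA synthesis in the warm mutant, with empty vector and 33 °C cultures as controls. Then I'll put the substitution into every copy in the parent, recover clones at 33 °C, and compare them with unedited cells at both temperatures to see whether it is sufficient. I'm ordering the missense repair template.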